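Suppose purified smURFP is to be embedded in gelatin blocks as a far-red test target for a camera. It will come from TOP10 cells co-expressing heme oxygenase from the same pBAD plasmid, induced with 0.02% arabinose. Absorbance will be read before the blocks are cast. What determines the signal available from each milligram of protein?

All chains absorb at 280 nm, but only those holding biliverdin give the 642 nm peak and fluoresce. Therefore, fluorescent chains equal total chains times the loaded fraction, and A642/A280 tracks that fraction.

Co-expressing heme oxygenase does not fix its value. It can be near 0.2 with 0.02% arabinose and near 0.9 with 0.002%, although these values rest on slender evidence. Maximizing yield can thus sacrifice severalfold in chromophore per milligram.

It follows that you should purify small cultures at both doses, measure ratio and yield, and choose 0.002% if the ratio climbs with enough protein left for casting.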